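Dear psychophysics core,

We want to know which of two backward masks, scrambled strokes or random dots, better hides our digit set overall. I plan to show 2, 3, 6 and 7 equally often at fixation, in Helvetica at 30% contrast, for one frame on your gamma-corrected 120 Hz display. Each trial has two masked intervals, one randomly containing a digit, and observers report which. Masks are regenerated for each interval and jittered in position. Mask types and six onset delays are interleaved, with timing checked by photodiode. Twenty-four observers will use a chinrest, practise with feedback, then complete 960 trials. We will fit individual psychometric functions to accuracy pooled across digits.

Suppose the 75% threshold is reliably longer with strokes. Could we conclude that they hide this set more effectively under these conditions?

What I need to establish is whether a longer threshold could arise without the strokes making the digits harder to see. Observers choose the interval containing a digit, so the task measures detection. They could succeed by noticing a fragment without recognising it, but that is a reasonable meaning of hiding, and your claim does not extend to identification. Strokes might also resemble digit fragments and make the empty interval look occupied. Since both intervals are masked and the digit's interval is random, that confusion is part of how the mask works, rather than a simple shift in willingness to say yes.

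I also wonder about the particular digits. The straight segments of a 7 may be masked differently from the curves of a 3 or 6, and pooling could conceal that. However, you are asking about this set overall, and equal presentation gives the appropriate average. Likewise, the masks may differ in contrast energy or spatial frequency content. That would complicate an explanation of why strokes win, but it would not undermine a comparison of these two masks as displayed.

Timing could matter because a frame lasts about 8.3 milliseconds, but the photodiode checks delivery, and interleaving spreads practice and fatigue across both masks. Regeneration and jitter prevent observers from learning a fixed pattern. Backward masking can sometimes be strongest at intermediate delays, which would make a single threshold misleading. With a brief, modest-contrast target and overlapping pattern masks, I would expect accuracy to rise with delay, and 80 trials per mask and delay for each observer should expose any substantial departure.

Yes, I would run this as planned and accept that reading. A reliably longer 75% threshold means that these digits need more time before the stroke mask arrives to be detected equally well. I am fairly confident that the risk of misinterpretation is small, given that your conclusion is limited to this set under these conditions.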